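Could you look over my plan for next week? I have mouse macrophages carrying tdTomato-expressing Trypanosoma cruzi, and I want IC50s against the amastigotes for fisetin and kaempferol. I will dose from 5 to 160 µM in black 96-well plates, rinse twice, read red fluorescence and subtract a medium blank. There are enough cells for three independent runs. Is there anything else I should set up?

Yes, infect and dose chamber slides too, and get your IC50s from those. Both compounds are flavonol aglycones, which at tens of micromolar can add red background that survives rinsing and blank subtraction and resembles living parasites. Stain with Giemsa and count amastigotes in 200–500 macrophages per culture. Multiply percent infected by mean amastigotes per infected cell, then fit inhibition relative to vehicle. The evidence is limited and comes from Leishmania, so read washed, treated, uninfected macrophages at every dose. Use fluorescence only where these match vehicle and infected-well signal does not climb with dose.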